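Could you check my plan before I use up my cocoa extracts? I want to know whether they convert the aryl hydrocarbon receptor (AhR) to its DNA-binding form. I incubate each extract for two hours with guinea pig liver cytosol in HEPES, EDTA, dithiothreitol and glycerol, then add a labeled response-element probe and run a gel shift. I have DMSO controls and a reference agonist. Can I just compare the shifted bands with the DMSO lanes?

Yes, those lanes are the right comparison.

Vehicle controls become misleading in AhR work when living cells are dosed in culture medium. DMEM can produce a reporter signal hundreds of times the saline level despite protection from light, and adding fetal bovine serum lowers it by no dependable amount. For brief cell treatments, one would switch to phosphate-buffered saline or undiluted adult human serum, and check both because the ranking can invert.

Your receptor is in tissue cytosol and a defined buffer. Culture medium never enters the reaction, so keep your protocol.

Use equal protein and solvent in every tube, and put vehicle and reference agonist on every gel. Test several dilutions of each extract. Include a lane with excess unlabeled probe to help identify the specific complex. Quantify that band within the detector's linear range, subtract local background, and compare it with vehicle across independent incubations.

A reproducible increase supports the conclusion that the extract promotes AhR DNA binding in this preparation. It does not establish what eating cocoa does in people.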